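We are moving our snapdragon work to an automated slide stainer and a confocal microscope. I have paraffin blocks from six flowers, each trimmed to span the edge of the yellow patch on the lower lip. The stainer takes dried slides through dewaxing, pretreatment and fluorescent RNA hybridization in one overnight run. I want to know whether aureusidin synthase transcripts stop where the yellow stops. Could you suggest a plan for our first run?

Put a brightfield session ahead of the stainer. Snapdragon's yellow aurone can persist through fixation, dehydration and embedding, then vanish during dewaxing and hybridization. Loading slides straight away could erase the edge you want, leaving you to guess its position from an intact, curved lip.

1. Examine one dried, unstained section with its paraffin on. Retention is known only qualitatively, so check that your processing leaves yellow in the expected cell layer and clear tissue beyond the patch.
2. Photograph every section in wax with a colour camera, locking exposure and white balance. Include veins and record orientation. Review the files before starting the machine, because there are no retakes.
3. After the run, collect fluorescence and transmitted light from those fields. Include a sense control for background.
4. Overlay the images by anatomy, and estimate error from spare landmarks.
5. Trace the two edges separately and count intervening epidermal cells in each flower. Gaps below your error are unresolved, and larger ones may reflect pigment outlasting RNA.

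Check fresh tissue before claiming precision of a few cells. If the yellow is missing or smeared, use fresh photographs with identifiable veins.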